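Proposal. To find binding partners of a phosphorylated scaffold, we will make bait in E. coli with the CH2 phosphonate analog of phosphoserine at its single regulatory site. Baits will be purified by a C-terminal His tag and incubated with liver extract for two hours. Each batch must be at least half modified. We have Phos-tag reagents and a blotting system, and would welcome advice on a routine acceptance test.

Review. Phosphatases in the extract won't strip the bait, because the analog cannot be hydrolysed. The acceptance test needs more thought, since the obvious course is to borrow an assay for the natural residue and adjust it on chemical intuition. A stand-in chosen to match in one respect may differ in another, and an adjustment based on one property can go in exactly the wrong direction.

Here the higher second pKa invites you to expect a small shift and lengthen the run. Any modified bait that then spreads out would be undercounted against the unmodified band, and usable batches would fail your threshold.

On Phos-tag gels this analog can actually be retarded far more than phosphoserine, standing clear before phosphoserine has left serine behind. Running on until those two separate can blur it. This is unexplained and rests on little evidence, so establish the spacing for your scaffold.

Prepare its serine, phosphoserine and analog forms as standards. Begin with 8% gels, 25 mA and 100–120 minutes, and write into the protocol the briefest run giving a compact, isolated analog band. Accept one shared lower band for the other forms. Blot the complete resolving gel, and confirm the residue once by tandem mass spectrometry. Pass a batch when the high band, matching the standard and absent without analog, holds at least half of the combined signal.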